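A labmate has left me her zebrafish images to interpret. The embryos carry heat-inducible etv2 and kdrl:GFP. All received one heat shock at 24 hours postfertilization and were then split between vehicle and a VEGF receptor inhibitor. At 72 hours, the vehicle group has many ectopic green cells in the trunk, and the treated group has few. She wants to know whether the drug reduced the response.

Counts like these arise because Etv2 activates the reporter in muscle fibers, whose subsequent survival and maturation depend on VEGF signaling. I would suspect the induction schedule if the dim group had been shocked repeatedly, since repeating this normally transient factor can itself wipe out the signal. Here, both groups had the same single pulse, and the vehicle embryos responded well. I will compare counts per embryo as usual, accounting for clutch, and report the reduction as an effect of the drug, with a confidence interval.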